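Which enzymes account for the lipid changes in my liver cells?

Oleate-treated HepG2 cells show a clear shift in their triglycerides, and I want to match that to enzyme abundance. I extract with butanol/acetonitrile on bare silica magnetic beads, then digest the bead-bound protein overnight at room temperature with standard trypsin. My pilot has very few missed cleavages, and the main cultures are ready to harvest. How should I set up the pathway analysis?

Best answer: Start with the digest, because pathway analysis can only use enzymes you detect. Your present preparation probably gives up a fifth or more of the proteins you could identify from those beads. Having few missed cleavages offers no reassurance, as that score ignores protein that never released any peptides.

For the main harvest, take beads holding 100 µg of protein into 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. Use heat-stable rapid trypsin at 1:10 enzyme:protein for 40 minutes, or 1:25 for an hour, at 60 °C and 1,000 rpm. Draw off the liquid, acidify it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

The gain is not established across cell lines, so first try both digests on about four equal aliquots each, looking at identifications, coverage and reproducibility.

Then digest every sample the same way, test treated against control, and run enrichment with your quantified proteins as the background. Report undetected lipid enzymes as unmeasured, since you cannot tell whether they changed.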